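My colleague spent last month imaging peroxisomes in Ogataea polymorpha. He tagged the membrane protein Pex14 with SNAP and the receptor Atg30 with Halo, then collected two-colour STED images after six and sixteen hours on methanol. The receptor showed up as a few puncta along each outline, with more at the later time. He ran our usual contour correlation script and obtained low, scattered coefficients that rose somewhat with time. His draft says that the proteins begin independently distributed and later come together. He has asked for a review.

The most important step is to repeat the measurement with Atg30 fused to GFP and recorded confocally, while Pex14 takes Halo and is imaged by STED with silicon rhodamine. Halo generally gives denser labelling than SNAP, and the protein that supplies the contour should have that advantage.

His puncta support a peroxisomal location, but cannot support the correlation claim. Incomplete labelling and the small STED sampling volume make a scarce protein's profile largely accidental. Such noise multiplies the true coefficient by roughly √(q1 × q2), with each q being the share of a channel's profile variance that is real. More receptor raises that share, so the reported trend could appear with no change in co-distribution.

I recommend the following procedure.

1. Test the new strain at the lowest receptor expression. Confocal GFP is favoured on observed signal quality alone, so he should confirm that it gives usable profiles in his cells.
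2. Retain the Halo-tagged receptor as a location control. Return to dual STED correlation only if both channels are adequately labelled and reproducible. Agreement between repeat frames is insufficient, because it cannot reveal undyed molecules.
3. Collect GFP ahead of STED, or interleave them, and verify that the channels align.
4. Follow each Pex14 outline, read both intensities along it, and compute Pearson's r. Show the full distribution with receptor brightness and a circular-shift comparison.
5. Measure mean receptor intensity separately at contacts and on exposed membrane. This reveals movement that r conceals and flags inflation by unresolved adjacent membranes.
6. Compare like with like in growth time and organelle size. A single peroxisome at six hours can become a cluster by sixteen, so geometry also confounds his comparison.

The revised draft should claim co-distribution only at confocal resolution. It should drop the word "independently" wherever the evidence is a near-zero value from dim organelles or those below roughly 250 nm.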